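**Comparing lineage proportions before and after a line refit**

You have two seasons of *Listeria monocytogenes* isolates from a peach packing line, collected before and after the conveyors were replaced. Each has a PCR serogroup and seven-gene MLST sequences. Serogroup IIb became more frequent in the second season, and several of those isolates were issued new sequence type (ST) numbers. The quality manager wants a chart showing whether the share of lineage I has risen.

**Likely problem:** Counting every IIb isolate as lineage I could create a false rise. Certain lineage III strains have ORF2819, the target that defines IIb, and lineage III can be a substantial part of a packinghouse population. The new STs are the warning sign. Rerunning the PCR with fresh controls will not help, because the band is real.

**Remedy:** Settle the lineages from sequence before counting.

1. Look up the lineage of each established ST. Those with a known lineage need no tree.
2. Mark the new IIb types "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
3. Compare every new profile with the database. One that matches a member of an established clonal complex at six loci joins that complex and normally shares its lineage.
4. For profiles still unplaced, including those two or more loci from all known STs, join the seven sequences in a fixed order and align them with references from lineages I, II, III and IV. Omitting the last two would hide the answer you are checking for.
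5. Build a neighbor-joining tree with bootstrap support. Core-genome MLST allele differences are the better input if you obtain genomes.
6. Accept a lineage only where clustering is clear. Send isolates with weak support or conflicting loci for genome sequencing.
7. Check each assignment against its serogroup. Let the phylogeny decide any conflict, keep the PCR pattern in its own column, and infer no serotype from it.
8. Calculate each season's proportions from these assignments, showing unresolved isolates as a separate category.

**Caution:** Do not simply move all new STs into lineage III. Most IIb isolates are still lineage I, and the evidence for the mismatch is too limited to supply a correction factor. Only placing your own isolates will show how much the chart changes.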